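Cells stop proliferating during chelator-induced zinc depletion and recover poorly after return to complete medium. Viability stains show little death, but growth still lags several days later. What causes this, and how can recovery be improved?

The likeliest cause is lingering cell cycle arrest. Zinc is needed for DNA synthesis, and depleted cells can become quiescent or stall in S phase with DNA damage, which becomes harder to reverse after deep or prolonged depletion. Titrate down to the mildest exposure that still shifts your zinc readout. With TPEN, try 1 to 3 µM for 6 to 24 hours.

Incomplete repletion comes next, because complete medium supplies only a few micromolar zinc, mostly from serum, and residual chelator can bind much of it. Wash two or three times with warm medium, add 5 to 20 µM zinc sulfate in the presence of serum, and change the medium the next day. Avoid larger doses, as depleted cells take up zinc avidly.

You may also be missing earlier death, since detached cells are lost before staining. Check annexin V with the floating cells included, and replate equal viable numbers, because sparse cultures lag anyway.

To separate these, replate with and without added zinc and measure EdU incorporation and DNA content at 24 and 48 hours. Rescue by zinc indicates inadequate repletion, while normal EdU labeling suggests you simply had fewer cells. Persistently low labeling with γH2AX, p21 or enlarged, flat cells points to damage or senescence. In that case, start with fresh cells and deplete more gently using Chelex-treated serum.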